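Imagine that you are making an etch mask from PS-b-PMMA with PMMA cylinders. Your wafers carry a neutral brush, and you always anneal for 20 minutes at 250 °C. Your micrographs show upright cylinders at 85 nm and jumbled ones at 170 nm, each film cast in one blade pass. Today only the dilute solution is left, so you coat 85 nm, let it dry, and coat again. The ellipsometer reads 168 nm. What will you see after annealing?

Answering "jumbled" wrongly assumes that only total thickness counts. The thicknesses added, so the first coat largely survived. Each layer apparently forms domains before the boundary heals, and those domains slow further mixing. Predict from the 85 nm film instead: both layers should order upright, line up, and fuse into cylinders that outlast the anneal. That early step is inferred, so check by quenching double and single coats of equal thickness at about 5, 60, 300 and 1200 seconds and comparing cross-sections. Test each polymer, since layering can make PS cylinders lie flat.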